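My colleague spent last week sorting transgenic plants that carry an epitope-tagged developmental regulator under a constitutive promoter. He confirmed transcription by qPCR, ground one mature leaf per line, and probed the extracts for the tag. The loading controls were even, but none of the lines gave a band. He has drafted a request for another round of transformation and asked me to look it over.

Screen the existing lines again, using the organ and stage in which the regulator's own gene is most active. A constitutive promoter supplies RNA widely, but a protein can be destroyed in leaves while building up in other tissues. New transformants screened through their leaves could look just as empty.

He can identify the organ from an expression atlas or by qPCR across wild-type tissues. Support for this rule is narrow, so he should begin with a small blot comparing that organ with leaves, including nontransgenic samples of each. If it works, he should compare every line in that tissue at one stage, growing spare positive siblings if dissection is destructive.

He can also ask why the leaves failed. Protoplasts from those stable leaves should be split between 50 µM MG132 and DMSO alone, then lysed at the start and after two and four hours. Protein that emerges only with the drug suggests that proteasomes normally remove it. The cells must be alive during treatment, because nothing added to an extract brings back protein already degraded.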